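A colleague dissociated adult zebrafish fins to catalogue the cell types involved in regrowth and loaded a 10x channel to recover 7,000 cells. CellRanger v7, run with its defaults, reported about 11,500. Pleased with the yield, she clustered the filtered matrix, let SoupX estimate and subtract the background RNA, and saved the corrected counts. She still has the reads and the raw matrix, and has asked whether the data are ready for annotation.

They are not ready, because 4,500 unexpected cells need explaining. Automatic calling can admit empty droplets, whose contents are almost entirely ambient RNA. When SoupX treats these as cells, its contamination estimate can rise severalfold, and the subtraction then takes real expression from healthy fin cells.

She should return to the uncorrected counts and draw a histogram of log UMIs per called barcode. If it has a separate low peak, she should rerun `cellranger count` with `--force-cells=8400`, which is 20% above her target. That peak should become smaller without disappearing. If it disappears, the cap may be excluding good cells and needs raising.

Next she should place a threshold in this library's trough, cluster provisionally, and discard the barcodes below it unless they have distinctive markers. After reclustering, she can run `autoEstCont` using the retained cells and the complete raw matrix. Whole cells commonly give 10% or less. The margin rests on limited evidence, so she should confirm that nearby caps give similar estimates before subtracting anything.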